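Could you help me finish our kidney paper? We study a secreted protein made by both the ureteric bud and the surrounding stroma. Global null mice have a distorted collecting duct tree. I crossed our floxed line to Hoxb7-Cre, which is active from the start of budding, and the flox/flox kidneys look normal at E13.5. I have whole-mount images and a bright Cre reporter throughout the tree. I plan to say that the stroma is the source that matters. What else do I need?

A quick write-up would dismiss the ureteric bud without showing that it lost the gene. Early Cre activity does not guarantee complete deletion, and cells that escape can supply a secreted protein to the rest. Even a stromal phenotype would not exclude an epithelial role. The first two steps below matter most.

1. Measure loss during branching. Quantify the floxed exon in sorted ureteric cells, or use an in situ probe lying within that exon. Your reporter only records its own recombination. If a fraction p of alleles is deleted, the null cell fraction lies between max(0, 2p − 1) and p. At 80% deletion, 20–40% of cells still have a working copy.

2. Repeat with an independent ureteric driver, even one that starts later. Efficiency depends on the pairing of driver and allele, so a later line can uncover what Hoxb7-Cre missed. Include Cre-only controls. If deletion is partial, consider flox/null embryos, which need just one recombination per cell.

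3. Let the global null guide your measurements. Score angles and size-normalized spacing at identified branches.

4. Examine several stages and report the fraction of embryos affected. Concentrate on branches formed after each driver turns on, since a late driver may spare the first generations.

5. If the drivers disagree, compare their deletion efficiencies and expression domains. Exclude deletion in nephrons or stroma before attributing a defect to the bud.

6. For now, write: "No branching defect was detected in Hoxb7-Cre; flox/flox kidneys at E13.5. Because deletion may be incomplete, this does not exclude a requirement in the ureteric bud." Save "dispensable" for verified, timely, near-complete loss, preferably with both drivers agreeing, and only for the traits and stages scored.

Findings differ among labs, and your line may delete perfectly well. Step 1 will tell you. If it does, combined deletions can test for compensation.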